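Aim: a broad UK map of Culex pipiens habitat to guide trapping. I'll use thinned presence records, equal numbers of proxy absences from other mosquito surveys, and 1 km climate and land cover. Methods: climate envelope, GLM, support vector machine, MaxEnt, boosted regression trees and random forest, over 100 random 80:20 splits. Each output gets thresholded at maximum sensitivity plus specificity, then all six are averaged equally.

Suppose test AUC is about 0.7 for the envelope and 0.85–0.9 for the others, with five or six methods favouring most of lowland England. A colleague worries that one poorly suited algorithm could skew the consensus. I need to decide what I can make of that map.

Thresholding turns each method's output into a vote of zero or one, so the equal average is the fraction of methods calling a cell suitable. No algorithm can contribute more than one sixth, however extreme its original scores. The climate envelope is the likely weak member because it draws simple limits around the presences and makes no use of absences. Its AUC of about 0.7 is modest, but still better than chance.

Could it be skewing the map? It would have to cast the deciding vote over substantial areas, which requires the other methods to be divided. Across most of lowland England, five or six already agree. Removing the envelope leaves at least four of the five stronger methods in favour, so the consensus there would be 0.8–1.0, compared with 0.83–1.0 now. Giving it less weight would lead to the same conclusion. Its vote matters only in closely split cells, which would be lower priorities for trapping anyway.

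I can keep the equal-weight consensus and read it as showing that most of lowland England is broadly suitable for Culex pipiens, relative to the other surveyed sites. That also fits a common mosquito that breeds in containers, ditches and other standing water. I'll present the values as agreement among methods and concentrate traps in the areas with five or six votes, spreading them across regions and across urban and rural land cover.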